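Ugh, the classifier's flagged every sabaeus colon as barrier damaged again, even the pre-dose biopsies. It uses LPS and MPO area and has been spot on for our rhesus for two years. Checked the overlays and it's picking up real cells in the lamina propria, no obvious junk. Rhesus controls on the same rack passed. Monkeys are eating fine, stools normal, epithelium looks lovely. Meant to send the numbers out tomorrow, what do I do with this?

I'll send the measurements, but drop the "barrier damaged" calls for the sabaeus. Healthy green monkeys can carry as much colonic LPS and MPO signal as some chronically SIV-infected rhesus, with an intact barrier. With pre-dose biopsies flagged and the animals well, that baseline is my best bet here. The controls and overlays say the run worked, but a rhesus cutoff doesn't transfer.

Today I'll plot LPS and MPO area separately and calculate each animal's change from pre-dose, against vehicle controls if available. A stable high level fits a species or colony baseline. A rise beyond the control spread needs a closer look, so I'll pair the numbers with a blinded H&E read.

Real cells can still stain nonspecifically, so I'll also run isotype and no-primary slides on a few sabaeus blocks. If those stain, I'll hold back the affected marker.

The report can say: "All sabaeus samples, including pre-dose biopsies, exceeded the rhesus-derived threshold, which is not validated for this species. Epithelium appeared intact. Results are given as positive area and change from baseline, without classification."

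Afterwards I'll check claudin-3 continuity and stain any banked axillary nodes for LPS, since an unbroken lining and clean nodes indicate local containment. Then I'll build a reference range from untreated sabaeus and test it against known injured colon. Just raising the cutoff until these pass wouldn't show that it can still detect damage.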